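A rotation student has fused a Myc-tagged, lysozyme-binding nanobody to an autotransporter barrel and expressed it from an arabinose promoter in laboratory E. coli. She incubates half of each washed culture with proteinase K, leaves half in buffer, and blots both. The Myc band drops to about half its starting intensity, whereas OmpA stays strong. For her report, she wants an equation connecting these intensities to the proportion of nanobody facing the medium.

A band can fade for two reasons: protease cuts cargo outside the cell, or it crosses a damaged outer membrane and cuts cargo inside. OmpA is a poor witness to the second route, perhaps because it is anchored. It can stay strong while a soluble neighbor such as SurA is nearly halved.

Let x be the exposed proportion, and suppose all of it is digested. The remaining 1 − x is internal. Suppose this survives to the same extent as SurA, whose digested/mock ratio in the same samples is S. The corresponding fusion ratio is then

F = (1 − x)S, so x = 1 − F/S.

The familiar answer, 1 − F, holds only when S equals one. If the student's S is also about one half, x is about zero.

She should therefore probe for SurA and claim exposure only if replicates put F clearly beneath S. Equal internal survival is unproven, so x is approximate and best omitted when S is small. Immunofluorescence of unpermeabilized cells, with exposed and periplasmic controls, provides the independent test.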